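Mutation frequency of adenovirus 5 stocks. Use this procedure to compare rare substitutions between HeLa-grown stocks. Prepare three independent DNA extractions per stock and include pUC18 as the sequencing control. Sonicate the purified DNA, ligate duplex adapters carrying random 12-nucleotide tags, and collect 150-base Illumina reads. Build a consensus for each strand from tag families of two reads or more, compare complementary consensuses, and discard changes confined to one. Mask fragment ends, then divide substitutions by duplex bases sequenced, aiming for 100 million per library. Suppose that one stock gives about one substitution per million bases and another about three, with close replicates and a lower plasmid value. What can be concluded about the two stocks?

Duplex sequencing was developed for double-stranded DNA and relies on each fragment having two complementary strands that carry a true mutation but suffer damage and copying errors independently. Adenovirus 5 packages a linear double-stranded genome of about 36 kb, so it meets that requirement. Its covalently attached terminal protein could hinder ligation at the genome ends, but sonication supplies ordinary ends for almost every fragment.

One risk is that sonication damages bases and end repair copies the damage into the opposite strand, creating false agreement. Such errors concentrate near the masked fragment ends. Families of only two reads are also permissive, but an error must still be matched on the other strand. To explain the difference, residual artefacts would have to add two substitutions per million bases to one stock across three extractions. The close replicates and lower plasmid value make that unlikely, although some background may contribute to the lower stock's value.

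Carried-over HeLa DNA is another possibility, but it should not align to the viral genome, and HeLa lacks the integrated adenovirus sequence present in 293 cells. It would mainly waste reads. At the target depth of viral duplex bases, each library yields roughly 100 or 300 substitutions, with counting errors of about 10% and 6%, far below the difference.

The second stock therefore carries about three times the frequency of rare substitutions, or somewhat more if a shared background is subtracted. This describes the stocks as grown and does not by itself establish different mutation rates per replication, since passage history, selection and expansion of early mutants also affect frequency.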